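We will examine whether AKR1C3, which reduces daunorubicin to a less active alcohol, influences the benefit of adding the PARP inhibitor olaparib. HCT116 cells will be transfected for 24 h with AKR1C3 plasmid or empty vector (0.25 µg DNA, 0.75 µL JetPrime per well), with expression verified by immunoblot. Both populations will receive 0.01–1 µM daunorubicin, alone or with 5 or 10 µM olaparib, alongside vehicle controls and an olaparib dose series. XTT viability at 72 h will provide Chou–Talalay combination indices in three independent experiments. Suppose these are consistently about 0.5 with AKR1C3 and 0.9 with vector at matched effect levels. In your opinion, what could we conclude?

A combination index compares the doses needed together with those needed separately to reach the same effect. Values near 1 indicate additivity, and lower values indicate synergy. Because each transfected population has its own single-drug curves, the daunorubicin resistance conferred by AKR1C3 is already built into its calculation.

One might wonder whether the plasmids leave different amounts of PARP1 and PARP2, changing olaparib's contribution. To explain this result, AKR1C3 transfection would have to shift those proteins enough to turn near additivity into roughly twofold dose sparing, in every experiment. Both populations come from the same line and receive the same DNA mass and reagent, with no prolonged selection, and there is no evident reason for this reductase to alter PARP abundance substantially. Any change in sensitivity to olaparib alone would also enter the calculation through its dose series. That makes it an unlikely explanation.

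You could conclude that AKR1C3 expression increases the benefit of adding olaparib to daunorubicin in HCT116 cells. The combination is approximately additive with vector and clearly synergistic with AKR1C3, where the summed fractional doses needed are about half those predicted by additivity. This fits olaparib inhibiting AKR1C3 and preserving active daunorubicin, although the indices themselves do not measure enzyme inhibition. At the concentrations tested, the result supports olaparib as a means of counteracting AKR1C3-mediated daunorubicin resistance in this model.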